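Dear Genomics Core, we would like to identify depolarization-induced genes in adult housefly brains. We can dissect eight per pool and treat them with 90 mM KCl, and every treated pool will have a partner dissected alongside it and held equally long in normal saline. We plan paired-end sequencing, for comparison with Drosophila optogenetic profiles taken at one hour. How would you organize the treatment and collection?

Dear colleagues, most people would worry first about genes switched on by dissection, but your paired saline pools account for those. What catches our attention is that your reference data use a different stimulus, whose sampling time it would be natural to adopt. A timetable built around a rapid response shortchanges a gradual one, recording whatever has yet to appear as missing. Plant engineers meet this when they harvest leaves at the peak of a fluorescent reporter and find no bioplastic, although their polymer-making constructs work.

The optogenetic profile is your equivalent of that reporter. Matching its hour could give you a short, stress-heavy list and suggest that houseflies lack much of the Drosophila response.

In Drosophila itself, dissected brains in KCl induce activity genes more slowly than brains fired optogenetically or thermogenetically. The cause is unknown, but hr38 rises only about 2.5-fold by 60 minutes, and about 90 minutes is the appropriate harvest. We can only suspect the same of houseflies, so please begin with a qPCR pilot. Reduce NaCl by the amount of KCl added, incubate continuously for 60, 90 and 120 minutes, and lyse immediately. Keep your saline partners and add freshly dissected brains. Measure the counterparts of hr38, sr and a heat-shock gene, then send us material from the earliest time at which the activity markers clearly exceed controls without being overshadowed by stress.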